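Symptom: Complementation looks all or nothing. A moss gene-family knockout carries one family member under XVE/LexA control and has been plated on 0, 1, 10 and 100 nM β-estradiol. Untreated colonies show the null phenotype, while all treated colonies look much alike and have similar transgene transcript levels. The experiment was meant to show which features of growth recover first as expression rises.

Likely cause: The entire graded response may lie below 1 nM, where doubling the dose can change the developmental state.

Remedy: Replate at 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. Assign thresholds from morphology, since RT-qPCR may not distinguish the lowest doses. Accept a plateau only after checking 1 µM, and titrate from 1 nM to 1 µM if that plate adds expression or rescue. These starting doses derive from a single construct, so recentre in twofold steps for your line.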